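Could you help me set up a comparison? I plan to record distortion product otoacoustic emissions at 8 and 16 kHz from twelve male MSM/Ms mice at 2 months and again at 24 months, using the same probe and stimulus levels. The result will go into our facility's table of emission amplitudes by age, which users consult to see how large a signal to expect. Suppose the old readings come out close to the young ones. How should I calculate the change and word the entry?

Your recordings are all you need. Steady emissions mislead when they are taken as proof that outer hair cells survive, since old males of this strain can give nearly youthful amplitudes with half or more of the cells missing at the nominally matching place. Your table describes the signal itself, which you measure directly, so the usual paired comparison is right.

1. Check the probe calibration, its seal and the middle ear at both sessions, and keep the anesthesia the same.
2. Record the amplitude and noise floor at each frequency, using the same ear each time.
3. Subtract each mouse's 2-month amplitude from its 24-month amplitude, in decibels, separately for 8 and 16 kHz.
4. Report the mean change with its 95% confidence interval, along with the amplitudes at each age and the number of mice that completed both sessions.

If the intervals exclude any drop large enough to matter to your users, write that emissions were maintained to 24 months at these frequencies and stimulus levels, and enter the values in the table.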